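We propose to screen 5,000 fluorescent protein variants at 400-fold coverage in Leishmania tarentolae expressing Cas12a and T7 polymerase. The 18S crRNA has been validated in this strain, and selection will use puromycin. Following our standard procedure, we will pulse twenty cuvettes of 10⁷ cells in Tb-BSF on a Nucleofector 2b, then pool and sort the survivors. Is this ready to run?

Review: Guides do not always transfer between species, but this one is already validated in the intended host.

Less secure is the assumption that a method good for making lines can also make a large population of independent ones. Yield depends on several factors multiplied together, so efficient cutting can coexist with a poor total, and regrowth hides the shortage. This plan needs two million transfectants from 2×10⁸ cells, or 1%. If the host behaves like L. mexicana, it will get nearer 120,000, and fall far short of its coverage. That is a suspicion, since rates differ among species.

In L. mexicana, about 1% is reached by pairing Cas12a with the Lonza Basic Parasite Nucleofector kit. Tb-BSF is around 20-fold worse on the same instrument, and the reason is unknown. Before approval, pilot one kit cuvette with 10⁸ cells in 100 µL of its reagent, adding 10 µg of donor and 10 µg of crRNA template in 20 µL, on program X-001. Plate limiting dilutions before appreciable growth. If they show 1%, two such cuvettes will suffice; otherwise, increase the number in proportion.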